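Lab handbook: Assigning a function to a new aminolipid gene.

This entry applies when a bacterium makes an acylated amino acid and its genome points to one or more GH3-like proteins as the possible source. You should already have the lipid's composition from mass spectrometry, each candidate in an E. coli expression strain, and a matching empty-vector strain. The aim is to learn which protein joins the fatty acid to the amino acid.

Screen in supplemented crude lysate first, because intact E. coli can show no product even when the enzyme works.

1. Sonicate free fatty acid with Triton X-100 to make it accessible.
2. Prepare palmitate and the expected 3-hydroxy acid separately, since the latter can give a much weaker signal despite matching the mature lipid.
3. Add lysate, amino acid, ATP and Mg²⁺. The last two drive adenylation.
4. Incubate for 30–60 minutes at 30°C, extract, and compare with empty vector by LC-MS to exclude host products.
5. Try other chains, as these conditions reflect only one enzyme.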